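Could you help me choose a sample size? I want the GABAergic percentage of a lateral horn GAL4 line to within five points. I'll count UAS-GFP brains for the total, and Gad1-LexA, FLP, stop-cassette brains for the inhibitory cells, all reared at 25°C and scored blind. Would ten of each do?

Before choosing a number, notice that your part and your total are measured with different tools in different flies. If the tools disagree about which cells are eligible, they'll disagree in every replicate, and averaging won't remove it.

Any neuron seen only with the flip-out reporter would raise your percentage and shrink the non-GABAergic remainder. More brains would then tighten the interval around a wrong value, possibly far more than five points off.

An intersection can't be assumed to be a subset of its counted parent. It can apparently include many outside cells, though the cause and frequency are unknown. Spend your first ten dissections on parent brains stained for GABA. For each, divide GFP cells that contain GABA by all GFP cells, and use the variation between animals to set the final sample size. If you also count the intersection, report its genotype, count, spread and sample size separately, without converting it to a percentage.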